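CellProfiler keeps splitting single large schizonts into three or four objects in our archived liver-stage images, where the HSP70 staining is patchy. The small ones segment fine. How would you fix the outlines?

Declumping is probably treating each bright HSP70 patch as a separate parasite. In IdentifyPrimaryObjects, open the advanced settings, set the method to distinguish clumped objects to None, and fill holes after thresholding. Check that the maximum diameter allows your largest schizonts.

If fragments remain, the dim regions are falling below threshold. Lower the correction factor to about 0.8, or add SplitOrMergeObjects to merge pieces within a few pixels. Merging won't fill the gaps, so for accurate areas, apply Closing to the thresholded mask before identifying objects.

If parasites often touch, use Shape declumping instead, with maxima spaced about one large schizont's radius apart. Check outlines on roughly 20 images, including small forms, before rerunning everything with identical settings.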